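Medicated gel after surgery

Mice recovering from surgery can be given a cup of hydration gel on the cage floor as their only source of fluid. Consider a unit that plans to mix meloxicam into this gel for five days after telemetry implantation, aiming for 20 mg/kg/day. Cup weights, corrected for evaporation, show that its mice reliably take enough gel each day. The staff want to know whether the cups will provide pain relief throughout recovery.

Cup weights establish a daily total, but mice take most of their food and fluid in darkness. Coverage depends on how much drug survives the quiet hours. Without further intake, the fraction remaining is 0.5^(hours ÷ half-life). Meloxicam's half-life in mice is about 2.3 hours, leaving 16% after six hours and 3% after twelve. Expect daytime levels below the estimated therapeutic range, even when consumption is on target.

Stronger gel would add danger. Five days at 20 mg/kg/day in water can inflame the gut and cause serious illness, particularly in females, and gel should not be assumed safer.

Ask the veterinarian to change the drug or route, and cover surgery and early recovery separately. Carprofen is a candidate, but its delivery in gel and its efficacy for the operation need confirming. In both sexes, measure plasma at the ends of the dark and light phases, early and late in treatment, and examine stomach and small-intestine sections.

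Because meloxicam's therapeutic range comes from dogs and cats, daytime pain is plausible but unproven.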